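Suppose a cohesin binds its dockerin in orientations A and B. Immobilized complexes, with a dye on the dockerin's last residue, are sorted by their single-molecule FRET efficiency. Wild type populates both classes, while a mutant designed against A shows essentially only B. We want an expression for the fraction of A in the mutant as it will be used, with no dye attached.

Measure the mutant's fraction of A both labeled and unlabeled, using an independent readout such as pulling that distinguishes A from B. The algebra shows why.

At equilibrium, a fraction f has odds R = f/(1−f), which depend exponentially on the free-energy gap between orientations. Energy changes therefore multiply the odds. Let W be the unlabeled wild-type odds, m the mutation's factor, d the dye's factor and c their interaction. Even a terminal dye has different surroundings in A and B, so d need not equal one.

| Protein | Unlabeled odds | Labeled odds |
|---|---|---|
| Wild type | W | Wd |
| Mutant | Wm | Wmdc |

FRET supplies only the last column, but we need f = Wm/(1+Wm). Two wild-type peaks merely establish that Wd lies in the detectable range. A small dc can make Wmdc undetectable while Wm exceeds one, leaving A the majority without dye.

The unlabeled mutant gives Wm directly, and the mutant's labeled-to-unlabeled odds ratio gives dc. Wild-type controls alone would miss c. If pulling, vary the contact time to test the equilibrium assumption.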